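A measurement is biased when the condition under study stops cells from supplying the signal being measured.

In fly larvae prevented from pupating, some mutant neural stem cell clones become dormant. Many of their cells lose the fluorescent lineage label, possibly through reduced transcription, so arrest resembles regression. An independent stem cell stain reveals that they are still there.

In stimulated macrophage cultures, the loss is physical. Normal cells rupture and cease adding to a well's mitochondrial oxidant signal, while mutants lacking a pore-forming protein persist. The normal response is understated unless rupture is prevented. By different routes, both assays omit their most altered cells.

**Worked case**

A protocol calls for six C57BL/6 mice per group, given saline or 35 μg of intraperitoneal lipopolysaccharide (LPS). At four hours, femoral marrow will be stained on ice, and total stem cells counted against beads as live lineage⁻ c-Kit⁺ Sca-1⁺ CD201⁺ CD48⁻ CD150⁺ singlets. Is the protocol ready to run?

Each required marker is an assumption that treatment leaves it alone, and cells that lose even one are recorded as missing. Here CD201 matches the fly label, and LPS the onset of dormancy. The treated-to-control ratio will be multiplied by the relative CD201⁺ fraction, producing an apparent loss. Since these cells, unlike the macrophages, remain whole, changing the gate is enough.

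The protocol needs that one amendment. LPS markedly lowers CD201 by four hours, while numbers in the conventional gate stay constant at this dose in this strain. End the definition at lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ for both groups. Add a fluorescence-minus-one tube for CD201, and list its intensity, percentage positive and both subset counts apart from the total.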